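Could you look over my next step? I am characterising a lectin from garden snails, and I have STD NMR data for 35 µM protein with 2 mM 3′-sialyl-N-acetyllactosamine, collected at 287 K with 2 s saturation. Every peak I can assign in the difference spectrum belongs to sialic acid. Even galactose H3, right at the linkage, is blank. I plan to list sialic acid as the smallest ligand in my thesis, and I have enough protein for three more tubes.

Spend those tubes on your trisaccharide, its α2,6 isomer and 2-O-methyl-α-Neu5Ac, all under your current conditions. Galactose can provide roughly a third of the binding interface while H3 stays blank, because hydroxyl contacts are not directly seen and nearby protons overlap. How often this happens is unknown, so test your lectin.

If all three bind, sialic acid suffices. If only the original binds, galactose and its linkage probably matter. Failure of just the isomer suggests a clash, while failure of just the glycoside suggests extra contacts that tolerate both linkages. Describe negatives as no detectable binding at 2 mM.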